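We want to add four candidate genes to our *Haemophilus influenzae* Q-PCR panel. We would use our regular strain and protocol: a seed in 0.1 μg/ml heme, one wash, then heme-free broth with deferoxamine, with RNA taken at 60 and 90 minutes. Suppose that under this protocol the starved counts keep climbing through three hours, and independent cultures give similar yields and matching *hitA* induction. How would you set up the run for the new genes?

The useful detail is that your counts are still rising 90 minutes after the last harvest, with reproducible transcripts to match. Low-heme seeds cause trouble in starvation-sensitive strains, whose RNA yields are too erratic for Q-PCR by the time counts peak and begin to fall. Those strains need 2 μg/ml heme in the seed. Yours keeps growing and gives consistent RNA, so 0.1 μg/ml is enough for it. Raising the level might weaken the starvation and cause you to miss a responsive gene.

Check the four new primer pairs for efficiency and a single product. Then prepare three independent cultures, each with a matched replete control, and collect at 60 and 90 minutes as usual. Treat the RNA with DNase and include controls without reverse transcriptase. Normalize each candidate to *gyrA* and compare starved with replete samples at each time, keeping *hitA* on the plate as your positive control.

Go ahead with the 0.1 μg/ml seed, and call a candidate responsive if its change is clear and reproducible across the cultures.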